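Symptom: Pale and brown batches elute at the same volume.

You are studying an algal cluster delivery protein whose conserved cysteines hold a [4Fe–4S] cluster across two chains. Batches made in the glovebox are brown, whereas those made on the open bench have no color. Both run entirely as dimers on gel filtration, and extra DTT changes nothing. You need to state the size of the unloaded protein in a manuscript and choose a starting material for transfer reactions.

This pattern can arise in two ways. The chains may have their own binding interface, or a metal picked up from cells or buffers may sit where the cluster belongs and hold them together. Zinc would add no color, and extra DTT only rules out disulfides. Calling the pale batch apo therefore risks reporting twice the true size and putting dimerization too early. Withhold the assignment until you finish these checks.

1. Make the essential control by leaving pale protein overnight at room temperature in 25 mM MOPS, pH 7.0, with 100 mM dipicolinic acid. Do not rely on a quick EDTA wash.

2. Inject this sample and an untreated one at matching concentrations onto the same calibrated column. Keep the buffer degassed and reducing. Suspect a metal link if only the treated sample is monomeric.

3. Locate the link by making alanine replacements of the bridging cysteines. Look for monomer both before and after chelation, and exclude misfolding by NMR or circular dichroism. If another cluster site exists, remove it in a separate construct.

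4. Clear away the chelator and reload the monomer overnight under anaerobic conditions, using 5 mM DTT plus ferric chloride and sodium sulfide at up to twelvefold excess. After desalting, look for a colored dimer peak that the mutant cannot form. A substantial pool of colorless monomer is normal.

5. Quantify iron and acid-labile sulfide immediately, as the bridge may break down over hours even in the glovebox. When cluster is confined to dimers, divide bulk iron per two subunits by four times the fraction of protein that is dimeric. This gives clusters per dimer, from which you deduct any bound elsewhere.

If chelation and mutation each give monomer and reloading restores the dimer, report cluster-induced dimerization and start transfers with stripped monomer. If the dimer outlasts mutation and demonstrated metal removal, report a probable protein interface.

How common this artifact is remains unknown, and the metal's identity is unconfirmed, so compare elemental analyses of treated and untreated material. Describe your conclusion as an in vitro result, since cellular partners could change it.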